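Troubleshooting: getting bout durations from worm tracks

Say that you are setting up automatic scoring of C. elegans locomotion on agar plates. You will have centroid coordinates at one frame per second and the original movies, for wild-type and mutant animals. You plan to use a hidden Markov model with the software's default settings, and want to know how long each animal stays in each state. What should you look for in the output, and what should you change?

Look for states lasting only seconds. Bench experience says to expect these from Gaussian emissions, the usual default. Extreme frames may be responsible, but this is unproven. The main remedy is Student's t emissions, which give bouts of a minute or two when fitted as follows.

1. From successive velocities, set r = 1 if v₁·v₂ < 0, and r = 0 otherwise. Calculate acceleration as (v₂−v₁)/Δt and travel direction from v₁+v₂, exchanging sum and difference for reversals.
2. Build x from speed, acceleration magnitude and radial (sideways) acceleration. Apply asinh(value/scale), with scales near 1 µm/s and 1 µm/s².
3. Replace the Gaussian with a t distribution with three degrees of freedom: P(x,r) ∝ pʳ(1−p)¹⁻ʳ|C|^(−1/2)(1+q)^(−3), where q = (x−μ)ᵀC⁻¹(x−μ). Each state has mean μ, covariance C and reversal probability p. Give radial acceleration zero mean and no correlation with the other features.
4. Fix the switching probability near Δt/τ, with τ = 86,400 s. This is a penalty and does not imply day-long bouts. To follow rapid changes, use 300 s and expect bouts of about half a minute.
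5. Fit one state. Add states one at a time, up to three, by copying the fastest and slightly raising its mean speed.
6. After each addition, iterate forward-backward, updating p, μ and C with transitions fixed and C pooled. At convergence, release both constraints for one pass.
7. Keep the fit with the greatest excess entropy, which is the entropy of overall state occupancy minus the mean per-frame state entropy.
8. Fit Gaussians with the same features, pooled covariance and τ, and watch the movies at the switches of both fits.

If the switches match real brief behaviors, set τ for your timescale or add states. Otherwise, if both fits fragment, check the tracking, then try binning frames or raising τ. If neither fragments, Gaussians will do. If only the Gaussian fit fragments, or you can't check, take your durations from the t fit.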